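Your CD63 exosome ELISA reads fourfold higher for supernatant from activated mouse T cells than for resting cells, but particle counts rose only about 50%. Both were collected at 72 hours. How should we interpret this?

Most likely, activated cells release more CD63-positive vesicles, and the particle count understates the rise. The ELISA detects CD63-bearing material, whereas particle counting also picks up serum lipoproteins, aggregates and debris. For example, 50 units of background plus 10 of vesicles becomes 90 when the vesicles quadruple, which is only a 50% increase. Resting T cells also survive poorly over 72 hours, so their debris may inflate that baseline.

Some or all of the increase could simply reflect more cells, since activated T cells will have divided several times. Compare live counts and viability at harvest before claiming greater secretion per cell.

The next possibility is more CD63 per vesicle, or a shift towards a CD63-rich subset, which is plausible because activation upregulates CD63. Your figures give about 2.7 times more signal per particle, but that ratio means little until background is accounted for. If the kit uses CD63 for both capture and detection, its response may also be disproportionate to vesicle number.

The quickest check is to run unconditioned medium, incubated for 72 hours with and without stimulants, through both assays. If the blank accounts for much of the resting particle count, subtract it and see whether the fold changes converge. On the same plate, run three or four twofold dilutions of each supernatant. They should give consistent dilution-corrected values, and a resting reading near the detection limit would make the fourfold figure unreliable.

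If the gap persists, separate the supernatants by size exclusion, confirm that CD63 elutes with the vesicles, and compare CD63, CD81 and TSG101 at equal particle input. A selective rise in CD63 favours altered composition, although showing more CD63 on individual vesicles requires single-vesicle analysis.

For the repeat, wash the cells at 48 hours, replate equal live numbers in EV-depleted medium, and collect for 16 to 24 hours, using IL-7 to support the resting cells. For now, report a fourfold increase in CD63 signal per volume of supernatant.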